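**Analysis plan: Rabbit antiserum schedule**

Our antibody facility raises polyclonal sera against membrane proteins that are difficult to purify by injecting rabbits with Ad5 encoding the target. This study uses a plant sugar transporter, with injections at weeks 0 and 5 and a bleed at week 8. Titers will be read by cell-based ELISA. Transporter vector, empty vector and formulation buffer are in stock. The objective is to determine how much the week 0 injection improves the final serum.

**Allocation.** Rabbits will be randomized to transporter vector twice (A), buffer then transporter vector (B), empty vector then transporter vector (C), or buffer twice (D). Particle dose, route and dates will match.

**Primary estimate.** We will calculate A − B from mean log10 titers and back-transform it to a fold gain with a 95% confidence interval. C will not serve as the reference. In mice, previous Ad5 exposure generally blunts responses to antigens that Ad5 later encodes, and the same behavior here would exaggerate the first injection's value.

**Secondary estimates.** We will divide the total into a vector component, C − B, and an antigen component, A − C. Mouse findings are inconsistent across laboratories, include occasional antibody increases, and may not apply to rabbits. We will therefore test C − B two-sided to establish its direction in our animals. The result will apply to antibodies only, since T cell effects require their own measurement.

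**Quality checks.** Week 5 sera, drawn before injection, will be tested for anti-Ad5 antibodies. D will define assay background. Titers outside the measurable range will not be taken as evidence of equivalence.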